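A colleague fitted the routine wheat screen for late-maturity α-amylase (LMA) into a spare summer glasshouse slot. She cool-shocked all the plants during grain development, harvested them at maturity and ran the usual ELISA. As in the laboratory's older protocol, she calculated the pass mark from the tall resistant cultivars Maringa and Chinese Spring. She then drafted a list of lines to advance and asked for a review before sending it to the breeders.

The list should wait, because its pass mark may be too generous. Both cultivars owe their resistance to LMA-1 alleles on 7B. They serve well in unshocked screens, but can make the enzyme after a summer shock, allowing susceptible entries to look acceptable beside them. Summer heat offers no reassurance here. By itself it suppresses LMA in semi-dwarfs, yet ahead of a shock it can strengthen expression and shuffle rankings.

She should rerun with Hartog and Janz, which ordinarily stay low when shocked, adding susceptible lines of both heights. Every control needs shocked and unshocked replicates. A run counts only if Hartog and Janz barely move and the shocked susceptibles stand well above them. The pass mark is then the mean log optical density of shocked Hartog and Janz plus three standard deviations, a convention she must validate locally.

Not every laboratory sees tall standards respond, so she should check her own paired sets. Entries failing only in summer deserve an unshocked retest with 22–23°C days and 15°C nights.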